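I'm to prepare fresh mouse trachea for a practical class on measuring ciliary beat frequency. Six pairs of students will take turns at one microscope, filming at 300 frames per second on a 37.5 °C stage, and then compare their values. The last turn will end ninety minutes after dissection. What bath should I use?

Successive users will be sharing a live specimen, and if it changes between turns, they'll blame each other's technique. Over many hours, trachea does change. It slows in sodium and potassium chloride alone. With 10 mM glucose added, it keeps going for twelve hours but speeds up by about a third, for unknown reasons.

My class finishes within two hours, however, and for that long the two salts preserve normal function. A simple bath and a direct comparison will do. I'll dissolve 8.77 g NaCl and 0.309 g KCl per liter, with no calcium, magnesium, buffer or glucose, dissect and image in that, and let the students compare their numbers as they stand.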